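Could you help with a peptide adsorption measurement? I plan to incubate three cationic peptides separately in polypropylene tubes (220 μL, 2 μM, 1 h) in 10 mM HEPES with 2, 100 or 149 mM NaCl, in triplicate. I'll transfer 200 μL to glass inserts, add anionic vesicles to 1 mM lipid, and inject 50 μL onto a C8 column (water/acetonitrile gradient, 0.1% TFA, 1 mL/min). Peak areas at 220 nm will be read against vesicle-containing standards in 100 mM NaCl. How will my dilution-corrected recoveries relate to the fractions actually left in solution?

The main place you could lose peptide after incubation is the transfer. Cationic peptides stick to pipette tips and glass, and you have only 0.4 nmol at most in the aliquot. However, 1 mM lipid is at least a 500-fold molar excess, and the vesicles offer far more anionic surface than the insert. Provided your peptides bind them well, they should recover most of what briefly adsorbs to the glass. They cannot recover peptide left in the tip, but that contact lasts seconds, compared with an hour in the tube, so I would expect a smaller loss.

The salt mismatch with your standards would matter if it changed the peak area per mole. Here, 50 μL enters a 1 mL/min flow, the salt washes through early, and TFA and acetonitrile disrupt peptide binding to the lipid. The peptides therefore reach the detector in essentially the same solvent whatever their starting NaCl concentration. Your standards also contain vesicles, which accounts for any common effect of lipid on recovery. Salt may change adsorption in the polypropylene tube, but that is part of what you are measuring.

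Your dilution-corrected recoveries should therefore closely approximate the fractions left in solution at all three salt concentrations, perhaps reading slightly low because of the tip. Mix the vesicles in promptly, keep the transfer consistent, and prepare the standards by adding peptide stock directly to vesicles so that they do not suffer adsorption losses of their own.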